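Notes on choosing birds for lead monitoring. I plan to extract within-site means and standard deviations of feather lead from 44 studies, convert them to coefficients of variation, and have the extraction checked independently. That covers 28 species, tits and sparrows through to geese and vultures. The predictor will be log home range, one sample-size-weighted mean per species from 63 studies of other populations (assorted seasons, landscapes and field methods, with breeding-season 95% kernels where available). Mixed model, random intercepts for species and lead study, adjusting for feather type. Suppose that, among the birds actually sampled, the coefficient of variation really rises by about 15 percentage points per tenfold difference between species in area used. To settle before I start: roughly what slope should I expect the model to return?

The borrowed home ranges are noisy stand-ins for the areas the sampled birds used, and noise in a predictor flattens its slope. The fraction retained is roughly the true between-species variance divided by that variance plus the error variance, so I need to compare the two on the log scale.

Season, landscape and method could easily put a species mean out by threefold, or about 0.5 log units. But tits use around a hectare and vultures hundreds to thousands of square kilometres. That spans some five orders of magnitude, giving a between-species standard deviation of roughly 1.5. The fraction retained is then 2.25/(2.25 + 0.25), or 0.9. Halving the slope would take typical errors of about thirtyfold, which is implausible for these averages. Similar species may swap ranks, but the broad contrast that sets the slope will survive.

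Sampling noise in the coefficients of variation will mainly widen the interval. I should expect a slope close to the true one, roughly 13 to 14 percentage points per tenfold increase in home range.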